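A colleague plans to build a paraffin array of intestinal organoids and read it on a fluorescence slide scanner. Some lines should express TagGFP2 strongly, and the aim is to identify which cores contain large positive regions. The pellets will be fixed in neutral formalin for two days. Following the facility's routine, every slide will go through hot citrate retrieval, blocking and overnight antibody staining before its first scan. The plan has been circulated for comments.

The plan should include a scan without staining. The reporter may still be visible, in which case the overnight step adds little to a search for large bright regions. Hot retrieval may also extinguish that signal before anyone sees it.

Such survival is known for strongly expressed TagGFP2 in paraffin-embedded mouse lung. That is a reason to check organoids, especially as experience differs among labs and well-expressed reporters can lose everything.

Put known positive and reporter-negative pellets in the array and cut consecutive sections. Stain one as proposed. Dewax the next, give it about 3 minutes each in 95% ethanol, 75% ethanol and distilled water, and coverslip with aqueous DAPI antifade. Focus on the nuclei and use one fixed green exposure for all cores, just short of saturating the brightest cells. Scan red too, because objects bright in both channels are probably autofluorescent.

Adopt unstained scanning provided that the signal follows cell outlines, clearly exceeds the negative cores and agrees with the antibody pattern. Keep staining for any core that looks blank or ambiguous.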